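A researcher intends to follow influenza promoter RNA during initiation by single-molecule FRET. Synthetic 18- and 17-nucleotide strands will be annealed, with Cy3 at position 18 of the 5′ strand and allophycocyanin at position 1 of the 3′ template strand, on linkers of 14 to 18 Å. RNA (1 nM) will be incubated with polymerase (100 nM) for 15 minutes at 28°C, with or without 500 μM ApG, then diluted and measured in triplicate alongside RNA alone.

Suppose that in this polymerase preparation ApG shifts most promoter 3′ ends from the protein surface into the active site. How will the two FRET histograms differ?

The intended readout requires the labelled 3′ end to travel wherever an unlabelled end would, so each addition has to be considered in that light. ApG pairs with the first two template bases and stabilises them in the active site. Dilution could weaken this effect unless ApG is also in the measurement buffer, which is easily arranged. Cy3 is a small dye at the distal end of the duplex and should interfere little.

Allophycocyanin is a different matter. It is a protein of about 105 kDa, shaped as a disc roughly 11 nm across and 3 nm thick, and it is attached to the very nucleotide that must enter the polymerase. The template channel accommodates single-stranded RNA and is roughly 1 to 2 nm wide. A small organic dye can be tolerated, but this protein cannot follow, and a 14 to 18 Å linker is too short to leave it outside while the tip reaches the buried active site. The polymerase could still grip the 5′ hook, so apparently normal binding would give false reassurance.

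Dilution also affects this label. Unless crosslinked, allophycocyanin tends to dissociate at such low concentrations, becoming dimmer. Even its subunits are too large for the channel, so this offers no rescue. When intact, it carries six chromophores spread over distances comparable to the Förster radius, which further blurs any distance reading.

The histograms with and without ApG will therefore most likely look much the same, with a broad, probably low-FRET population whose 3′ ends remain outside, plus some donor-only signal. Both may differ from RNA alone, but the expected transfer into an active-site peak will be missing, even though ApG moves unlabelled ends. The remedy is to use a small acceptor such as ATTO647N, maintain 500 μM ApG after dilution, and confirm that the labelled promoter supports ApG-primed extension.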